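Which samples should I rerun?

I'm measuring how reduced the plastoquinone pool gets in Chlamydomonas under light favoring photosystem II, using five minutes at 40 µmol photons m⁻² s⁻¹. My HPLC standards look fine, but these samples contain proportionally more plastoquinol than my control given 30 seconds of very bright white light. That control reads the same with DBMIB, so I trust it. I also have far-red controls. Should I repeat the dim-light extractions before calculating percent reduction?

**Best answer**

Your dim light was on ten times longer than your bright light. A 30-second exposure reduces the readily accessible pool, leaving roughly half of all plastoquinone in the reduced form. Over five minutes, even weak light favoring photosystem II can take that to around two-thirds, probably because molecules exchange with storage pools. DBMIB agreement puts no limit on this slower process, so the high readings alone are no reason to repeat anything.

Check your workflow against these steps.

1. Illuminate 10–15 million cells on a glass-fiber filter, and grind them in dry-ice-cold ethyl acetate without interrupting the light.
2. Obtain F_red from 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, confirmed with 5 µM DBMIB added one minute before. Obtain F_ox from ten minutes above 700 nm at 50 µmol m⁻² s⁻¹, confirmed with 20 µM DCMU. Redo both whenever the strain or growth conditions change.
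3. Run one aliquot of each extract untreated and another after reduction with 5 mM NaBH₄. The ratio of their plastoquinol signals, untreated over treated, is F.
4. Lead your results with F, the reduced share of total plastoquinone. Include both references and each light's spectrum, intensity and duration.
5. Add 100 × (F − F_ox)/(F_red − F_ox) as an index. Yours will exceed 100%, which means reduction beyond the calibrated pool. Keep those values, but don't present them as thylakoid redox percentages.
6. Propagate the reference errors, since the references are only about 0.3 apart, and compare treatments of equal length.

Spend your spare HPLC time on a time course that includes total plastoquinone per cell. Exchange hasn't been seen directly, and a growing total would point to synthesis. For extra confidence in the references, compare them with cells kept dark for two hours, aerated for the low end and anoxic for the high end. Don't let qL decide, as it can stay high through strong reduction.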